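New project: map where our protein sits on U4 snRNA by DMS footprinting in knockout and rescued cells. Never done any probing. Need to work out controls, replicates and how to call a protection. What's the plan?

I'd use targeted DMS-MaPseq, which reads methylation as mutations. First check that U4 levels and U4/U6 pairing survive the knockout, since altered assembly can mimic a footprint.

Compare knockout, rescue at near-endogenous expression and parental cells, each with and without DMS, using three independent cultures. Add deproteinised RNA probed in vitro and read U1 as a specificity control.

Pilot 0.5, 1 and 2% DMS for four minutes at 37 °C in HEPES-buffered medium, aiming for a few percent mutation at exposed bases. Quench with cold 30% mercaptoethanol, wash and extract. DMS is a volatile carcinogen, so get training and use a fume hood and suitable gloves.

Reverse transcribe with TGIRT or Marathon, amplify and collect at least 10,000 reads per base. Primers hide much of such a short RNA, so use adapter ligation if the ends matter. Primer extension gels are cheaper if you already suspect a site. On gels, also compare any reproducible DMS-dependent G or U bands, since these can show protection too. A reactive U may be a pseudouridine, though that link doesn't always hold, so check it against U4's known sites or by CMCT mapping.

For MaPseq, subtract untreated rates, normalise and score only A and C. I'd call protection where reactivity falls at least 30 to 50% in both rescued and parental cells, consistently across replicates and preferably at neighbouring sites. Bases paired with U6 are already unreactive, so silence there tells you nothing. Confirm direct contact with purified protein or CLIP, especially if the knockout disrupts assembly.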